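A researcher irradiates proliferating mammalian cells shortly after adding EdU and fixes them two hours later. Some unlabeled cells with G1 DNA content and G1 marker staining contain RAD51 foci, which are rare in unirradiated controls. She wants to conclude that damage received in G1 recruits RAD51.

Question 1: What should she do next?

She should add parallel sham and irradiated cultures with division blocked by nocodazole from one hour before irradiation until fixation, then compare sham-subtracted G1 responses with and without the drug, excluding mitotic and 4N cells.

Question 2: Why are her existing labels insufficient?

Cells irradiated in G2 or mitosis have finished replication. If they divide, each yields two damaged, EdU-negative daughters correctly scored as G1.

Question 3: Which outcome supports her conclusion?

The response must persist under the block. If it disappears while S/G2 cells still form foci, the damage probably predated division.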